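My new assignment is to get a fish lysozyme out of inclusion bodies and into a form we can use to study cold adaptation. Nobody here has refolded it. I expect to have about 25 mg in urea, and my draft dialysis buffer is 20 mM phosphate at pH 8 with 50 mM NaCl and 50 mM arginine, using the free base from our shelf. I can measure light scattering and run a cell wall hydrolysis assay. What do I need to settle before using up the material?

I need to decide what "pH 8" means in my draft. If it describes the phosphate before the arginine goes in, the protein will really sit near pH 10–10.5. If it describes the finished buffer, I will be adding acid, and doing so can strip an arginine buffer of its ability to suppress aggregation. I would have done that without thinking. I also have no idea how this lysozyme tolerates alkali, so I will let a small sample decide.

I will make pH 8 phosphate with the salt, take a reading, stir in 8.71 g/L arginine and take another. Then I will fill two beakers and bring only one of them back to 8. Matching aliquots will dialyse in them for the same time in the cold room.

Scattering will show aggregation, but a clear sample can still be inactive. I will therefore also work out the total units recovered from each, with both assays at an identical pH.

If both are poor, I will dilute the protein further or look at different additives. If the alkaline beaker gives more units, the batch gets that buffer. If pH 8 works as well or better, I will use pH 8.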